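Does a failed modification mean that a larger one must also fail? In RNA trimming, it does not. An intermediate fragment can lose the native fold while a shorter one regains it, probably because orphaned strands mispair until they are cut away. A failure may thus reflect disruption by what remains.

**Worked case**

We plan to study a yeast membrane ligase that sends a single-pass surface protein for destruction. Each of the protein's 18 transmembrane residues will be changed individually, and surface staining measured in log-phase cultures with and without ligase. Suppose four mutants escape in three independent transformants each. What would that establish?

Every construct leaves most of the tested region behind, and a partly altered region can be worse than a blank one. The escaping mutants correspond to the intermediate RNA fragments, and could make four unnecessary side chains look essential. Such interference can occur in a mammalian receptor. In yeast it is a suspicion to test.

The result would identify substitutions that prevent downregulation, without showing that the native sequence is required. An RNA can simply be shortened, but this helix must still span the membrane, so exchange it for 18 valines. Retain its boundary anchors, flanks and cytoplasmic lysines, and check surface delivery. Continued downregulation would make the replaced side chains dispensable, whereas escape at normal expression would support a requirement.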